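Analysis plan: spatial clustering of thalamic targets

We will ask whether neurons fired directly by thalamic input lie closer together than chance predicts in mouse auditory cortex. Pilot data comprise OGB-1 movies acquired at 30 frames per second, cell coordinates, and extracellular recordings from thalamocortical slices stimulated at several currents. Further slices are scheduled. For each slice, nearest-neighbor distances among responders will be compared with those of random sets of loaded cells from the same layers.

The usual approach defines direct responders using a current too small to trigger UP states, the recurrent bursts of the cortical network. However, UP states often have a lower threshold than short-latency spiking, leaving only a few erratic cells to analyze. Strong stimulation in normal ACSF would instead measure the layout of burst participants, since imaging is too slow to distinguish them. We will therefore test clustering only on maps acquired with strong input and a suppressed network.

1. We will center the image on the largest early layer 4 field response, then monitor layer 5 for sustained multiunit activity (0.5–3 kHz), our marker of UP states.
2. Because the threshold ordering has little evidence behind it, we will run an intensity series. Normal ACSF may suffice if dependable, pulse-locked spikes emerge well below burst threshold.
3. Otherwise, we will increase the current until four pulses at 40 Hz elicit UP states on successive trials, and image this reference. We expect 50–100 μA but will calibrate every slice.
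4. We will introduce ACSF with 4 mM CaCl₂ and 4.2 mM MgCl₂, lacking phosphate and sulfate.
5. The decisive inclusion criterion is that, at the same current, UP states cease and the early field potential stays unchanged. If bursts continue, we will reduce the current and retest both solutions.
6. In high divalents, we will average nine or more trials free of UP states. Cells whose ΔF/F exceeds three baseline standard deviations over roughly 130 ms will enter the clustering test.
7. Washout must restore the reference response.
8. We will measure detection sensitivity with cell-attached recordings and patch a subset for monosynaptic timing, meaning latency under 10 ms and jitter under 1 ms. Finally, CNQX plus APV will reveal antidromic cells for exclusion.

Our conclusions will cover detected cells only, since elevated divalents raise spike threshold and imaging can miss intermittent responders.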